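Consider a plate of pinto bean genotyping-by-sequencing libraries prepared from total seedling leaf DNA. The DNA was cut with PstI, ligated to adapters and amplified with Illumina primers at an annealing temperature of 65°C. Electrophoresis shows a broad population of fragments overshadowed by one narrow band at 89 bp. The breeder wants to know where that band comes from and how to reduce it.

Most people would lower the primer concentration, assuming dimer. However, a partially annealed primer can copy unligated DNA, so plant products can be shorter than any library molecule. Multicopy genomes offer many starting templates, and short products amplify efficiently. In common bean, this band follows mitochondrial DNA, although mispriming remains an inference.

Two remedies follow. Reduce the template by dissolving organelles in buffer with 0.5% Triton X-100 and extracting nuclei pelleted at 200 g for 10 minutes. Destabilize partial matches by cycling between 95°C and 72°C with long primers. Judge success before size selection.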